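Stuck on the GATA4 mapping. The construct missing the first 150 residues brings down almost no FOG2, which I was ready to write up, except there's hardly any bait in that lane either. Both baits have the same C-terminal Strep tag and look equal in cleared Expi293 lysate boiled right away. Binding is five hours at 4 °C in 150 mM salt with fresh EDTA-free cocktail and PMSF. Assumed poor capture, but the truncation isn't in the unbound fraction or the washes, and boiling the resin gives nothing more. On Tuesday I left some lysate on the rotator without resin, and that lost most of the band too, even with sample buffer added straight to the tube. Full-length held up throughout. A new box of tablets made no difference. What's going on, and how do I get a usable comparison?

The truncation is almost certainly being degraded in the lysate, or at least losing its tag, and I'd try the proteasome inhibitor MG132 first. It starts out equal, disappears without resin and isn't recovered by adding sample buffer to the tube, which argues against poor capture, precipitation or sticking. The deletion probably exposes a region that invites degradation. Don't write up the FOG2 result yet, especially as FOG2 binds the N-terminal zinc finger, which your construct retains.

There are two main candidates:

- The proteasome is my first suspect. It can degrade a truncated protein even in cold lysate and isn't well blocked by standard cocktails or PMSF, so new tablets wouldn't help. Add fresh MG132 at 20 µg/ml (about 42 µM, or 1:500 from a 10 mg/ml DMSO stock) to the lysis, dilution and binding buffers for every sample, alongside your usual inhibitors.
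- Another protease may be escaping your inhibitors over five hours. PMSF decays in water, and EDTA-free cocktails generally leave metalloproteases active. Add 1 µM pepstatin and 10 µM E-64 to strengthen coverage, but avoid EDTA and phenanthroline in the pull-down because both partners need zinc.

To see what protects GATA4, split fresh lysate into your usual buffer with DMSO, MG132, extra inhibitors and both, with an EDTA tube purely as a diagnostic. Boil samples at 0, 30, 60 and 300 minutes, looking for a final signal close to the starting one. MG132 also inhibits calpains and some cathepsins, so rescue wouldn't prove the proteasome is responsible. Blot for Strep and, if possible, a retained GATA4 epitope, keeping small products on the gel. A nearly full-sized band without Strep signal means the tag is being clipped, so move it to the N-terminus in both baits.

If protection is incomplete, shortening the procedure helps whichever protease is responsible. Use fresh lysate, clear for ten minutes, bind for 30 minutes with the best inhibitor mix, give three quick cold washes and elute immediately. Either way, treat both baits identically, include a no-bait control, and check that FOG2 survives too. Divide bound FOG2 by its own input, since the baits may affect its level differently, and subtract the no-bait ratio. Compare only once bait recovery is similar, loading a dilution series of the full-length eluate to match.

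If the truncation still vanishes, try boundaries 20 to 30 residues either side, or measure the interaction in intact cells with NanoBRET, which avoids lysis altogether.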